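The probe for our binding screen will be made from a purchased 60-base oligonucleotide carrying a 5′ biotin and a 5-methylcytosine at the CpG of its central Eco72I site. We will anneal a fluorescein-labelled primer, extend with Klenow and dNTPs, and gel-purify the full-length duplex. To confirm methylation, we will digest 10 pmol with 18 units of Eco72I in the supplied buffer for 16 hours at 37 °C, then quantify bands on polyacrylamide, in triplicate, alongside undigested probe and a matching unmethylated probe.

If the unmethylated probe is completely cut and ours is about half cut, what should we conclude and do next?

The probe as described will be methylated on only one strand. Klenow with ordinary dNTPs puts unmodified cytosine into the new strand's CpG, so the CACGTG site is hemimethylated. An enzyme blocked by full methylation may still cut such a site slowly, and half cleavage therefore need not mean that half the molecules lack the methyl group.

The amounts make this plausible. Assuming the usual unit definition on lambda DNA, with about three sites per genome, one unit cuts roughly 0.1 pmol of sites per hour. Eighteen units over 16 hours could nominally cut about 30 pmol, or less if activity fades, against the 10 pmol supplied. That is enough to finish the control, while a site cut several times more slowly would end up partly digested. I am unsure of Eco72I's exact rate on hemimethylated DNA, but a figure near 50% could simply reflect when the reaction was stopped.

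The alternatives fit less well. The methylcytosine is incorporated as its own building block during synthesis, so a half-unmethylated batch would require an unusual supplier error. Incomplete extension or leftover single strands should largely be removed by gel purification and would affect the control too. Complete cutting of that control also argues against bad enzyme or buffer. The real risk lies in the screen, where a hemimethylated probe could miss proteins that prefer symmetric methylation and favour those that recognise a single methylated strand.

I would read the result as probable partial protection of a hemimethylated site, with no grounds for rejecting the purchased strand. Assuming the screen targets fully methylated CpG, order the full-length fluorescein-labelled complement with 5-methylcytosine at the matching CpG and anneal it in place of the extension step. That duplex should remain essentially uncut in the same digest.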